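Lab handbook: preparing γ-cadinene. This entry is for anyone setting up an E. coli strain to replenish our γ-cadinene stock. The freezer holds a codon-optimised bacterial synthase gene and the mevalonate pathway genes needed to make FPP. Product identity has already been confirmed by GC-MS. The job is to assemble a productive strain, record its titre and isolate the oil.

1. **Place the synthase alone under T7 on a ColE1-type plasmid.** This matters most, because high-copy trc constructs can leave even codon-optimised synthases limiting.
2. Use DH1(DE3), since T7 needs its own polymerase.
3. Express the upstream pathway moderately, from lacUV5 on p15A, because surplus FPP inhibits mevalonate kinase.
4. Include an otherwise identical trc strain before adjusting media. Gains range from slight to roughly threefold, and few enzymes have been checked.
5. Try several IPTG levels, noting that each affects both modules.
6. Quarter-fill flasks with Terrific Broth containing 4% glycerol. Add one-fifth volume of nonane, which is easier to remove than dodecane, and incubate at 30°C for 72 hours after induction.
7. Record titre daily as overlay concentration × remaining overlay volume ÷ aqueous volume, since solvent evaporates.
8. Check soluble enzyme and FPP if possible. Persistently high FPP suggests poor folding or slow catalysis, while low FPP without improvement suggests poor supply or burden.
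9. Dry the overlay, concentrate it under reduced pressure and purify on silica with hexanes.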